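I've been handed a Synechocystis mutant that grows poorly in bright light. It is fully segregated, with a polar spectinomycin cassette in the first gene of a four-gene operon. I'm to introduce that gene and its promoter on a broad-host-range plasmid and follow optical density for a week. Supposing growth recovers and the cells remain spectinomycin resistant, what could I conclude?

My replacement copy will match the chromosome on both sides of the lesion. Such a copy may recombine with its target, so what I add needn't be all that I restore. One crossover past the cassette could give the three silenced genes a promoter while leaving resistance intact. I'd then call the first gene protective when it might contribute nothing.

A replicating plasmid with just one gene can revive the rest of an operon, probably by recombination, and can do so in every transformant. I don't know whether it does in cyanobacteria, so I'll check. I'll take RNA from the bright-light cultures of wild type, mutant, empty vector and rescued clones, and measure the downstream transcripts. I'll also run junction PCR for integration, and PCR from outside the cloned region for repair. Recovery with those genes silent would show that the first gene suffices. If they're back on, I can name only the operon.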